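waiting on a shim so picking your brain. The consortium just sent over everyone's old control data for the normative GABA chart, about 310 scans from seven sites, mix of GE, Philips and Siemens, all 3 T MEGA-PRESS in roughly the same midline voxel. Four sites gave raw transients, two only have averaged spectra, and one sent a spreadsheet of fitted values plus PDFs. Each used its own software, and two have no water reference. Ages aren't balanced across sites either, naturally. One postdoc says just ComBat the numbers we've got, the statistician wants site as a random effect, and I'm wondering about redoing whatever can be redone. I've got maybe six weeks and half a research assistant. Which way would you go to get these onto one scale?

I'd redo what can be redone, then use your statistician's model. Reprocessing removes the software differences without touching the age effect, whereas any statistical correction has to separate site from age. ComBat can strip out real ageing if age isn't included, and including it can't rescue poor overlap.

Run all six sites with spectra through one pipeline. I'd use Osprey, with basis sets matched to each sequence and identical fit range, baseline and macromolecule settings. Make GABA+/total creatine the main measure, since it keeps the sites without water. Creatine can change with age, so check the curve against tissue-corrected water values wherever you have water and structurals. The averaged spectra can't be realigned, so process the raw sites with and without alignment to gauge that penalty.

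For TE near 68 ms, use a stiff baseline and a 3.0 ppm macromolecule Gaussian (14 Hz wide, two protons), summed with GABA. Overlay the mean data, components, baseline and residual for each vendor. A clean residual can mean a component has broadened over the unrelated 3.2 ppm feature, often strongest on Siemens, probably inflating GABA+. Prefer settings that avoid this and keep the baseline from rising into the peak, even if residuals are larger.

Then fit log GABA+/creatine with a smooth age term, sex and a random site intercept, adding grey matter fraction if available. Vendor can be a fixed effect, though seven sites will estimate it loosely. Plot age by site first: any age range supplied by only one site should be marked provisional. Refit leaving out each site in turn, and run ComBat-GAM with age protected as a sensitivity check.

Email the spreadsheet site today for the original files, and ask everyone for TE, TR, editing pulse details and whether macromolecules were suppressed. Suppressed data measure a different quantity and should stay separate. If no files turn up, keep that site out of the main chart and use it to check the age trend.

I'd spend one week on the inventory, one getting a few scans per site running, two on batch processing and quality control with fixed rules, and two on modelling. If file formats are still holding you up in week three, fit scanner-averaged exports for the troublesome sites. Expect some site offset to survive, so anyone using the chart will need local controls, perhaps 20 to 30, to calibrate against it.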